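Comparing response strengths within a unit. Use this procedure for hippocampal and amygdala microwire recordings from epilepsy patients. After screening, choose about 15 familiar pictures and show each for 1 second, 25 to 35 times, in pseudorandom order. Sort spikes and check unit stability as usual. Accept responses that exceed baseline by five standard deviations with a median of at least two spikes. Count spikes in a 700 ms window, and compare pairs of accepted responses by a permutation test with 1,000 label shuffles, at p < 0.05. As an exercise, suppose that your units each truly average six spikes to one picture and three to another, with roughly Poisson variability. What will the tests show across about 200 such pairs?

A twofold difference measured over this many trials should be detected almost every time. With Poisson variability, the variance equals the mean, so at 30 trials per picture the standard error of the difference is √(6/30 + 3/30), or about 0.55 spikes. The true difference of three spikes is about 5.5 standard errors, and it is still five with only 25 trials. Significance requires about two, giving an estimated power above 99%.

The acceptance rule could distort this if it admitted the weaker response only when its counts were unusually high, narrowing the gap. However, a Poisson response averaging three spikes gives at least two on about 80% of trials, so its median almost always qualifies. The baseline criterion may exclude some responses in more active units, but the weaker mean has a standard error of only about 0.3 spikes. Selection could raise it by a few tenths of a spike, which leaves most of the gap intact. A thousand shuffles also resolve p values to about 0.001, ample for this threshold.

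Expect all or nearly all of the 200 pairs to be significant, with perhaps one or two misses at most, and most p values at the smallest value the shuffles allow. Every pair truly differs, so these are correct detections of units responding with different strengths to their two pictures.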